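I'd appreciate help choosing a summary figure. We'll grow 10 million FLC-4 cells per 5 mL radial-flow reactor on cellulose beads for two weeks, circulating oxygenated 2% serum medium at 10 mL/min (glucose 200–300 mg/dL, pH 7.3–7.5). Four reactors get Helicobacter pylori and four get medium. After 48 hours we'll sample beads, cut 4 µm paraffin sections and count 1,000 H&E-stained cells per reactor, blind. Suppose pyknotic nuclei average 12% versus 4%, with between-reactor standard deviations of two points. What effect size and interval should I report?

Normal reservoir readings and blind counting would not reveal a starved zone inside the bed, so sampling different depths could in principle create a difference. However, 10 mL/min replaces the reactor volume about every 30 seconds and delivers roughly 2 µmol of oxygen per minute. Even 100 million cells would use only roughly 0.2–0.5 µmol per minute, and glucose would barely change in one pass. Thick aggregates may have hypoxic centres, but both arms share those. Position would have to triple pyknosis and also track treatment to explain your result, which is unlikely with consistent sampling.

Another unseen step is the loss of dying cells from beads during perfusion or processing. That would probably reduce the observed difference. To create it, control reactors would have to selectively lose about two thirds of their pyknotic cells while infected reactors retained theirs, and nothing here suggests that.

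I would report an increase of 8 percentage points in pyknotic nuclei, with a 95% confidence interval of about 4.5 to 11.5 points. With the reactor as the unit, the standard error is 2 × √(1/4 + 1/4), or 1.41 points, and the t multiplier on six degrees of freedom is 2.45. Counting error is already included in the between-reactor spread. Plot all eight reactor values alongside the difference and its interval, and give the threefold ratio as a secondary description. Label the outcome as pyknosis among retained cells at 48 hours, since H&E alone does not establish the death pathway.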